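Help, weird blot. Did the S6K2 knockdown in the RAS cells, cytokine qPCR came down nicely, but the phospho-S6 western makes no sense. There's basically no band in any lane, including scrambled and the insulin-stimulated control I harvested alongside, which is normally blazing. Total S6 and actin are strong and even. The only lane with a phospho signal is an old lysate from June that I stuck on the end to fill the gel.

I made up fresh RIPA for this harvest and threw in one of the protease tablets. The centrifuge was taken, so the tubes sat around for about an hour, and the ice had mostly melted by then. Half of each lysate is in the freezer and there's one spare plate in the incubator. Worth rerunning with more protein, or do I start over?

Start over with the spare plate, because your lysates have almost certainly been dephosphorylated. Standard protease tablets contain no phosphatase inhibitors, and an hour in melting ice gives phosphatases plenty of time. The June lysate shows that the antibody and detection work. More protein won't help, and the frozen halves will have the same problem, though they're fine for total proteins and confirming S6K2 knockdown.

Just before use, supplement cold RIPA with protease inhibitors plus PhosSTOP, or 50 mM sodium fluoride, 10 mM beta-glycerophosphate and 1 mM activated orthovanadate. Rinse with cold PBS, lyse on ice for 10 to 15 minutes, spin at 4°C and boil in sample buffer promptly. If the centrifuge is busy, scrape straight into hot SDS sample buffer, boil and shear the DNA.

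If the spare plate doesn't cover both scrambled and knockdown, use it to check the fix while you repeat the knockdown. Include a fresh insulin control (100 nM, 20 to 30 minutes) and the June lysate again.

Your qPCR is unaffected by this. Don't be alarmed if phospho-S6 barely changes on the good blot, since S6K1 phosphorylates the same sites. Cytokines can fall regardless, so judge the knockdown by S6K2 itself.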